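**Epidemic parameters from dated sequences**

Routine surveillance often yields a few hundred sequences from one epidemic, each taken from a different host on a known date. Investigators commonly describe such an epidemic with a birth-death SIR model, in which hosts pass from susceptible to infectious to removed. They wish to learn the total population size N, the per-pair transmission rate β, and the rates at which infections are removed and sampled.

Convergence does not establish accuracy. With default priors, BEAST2 v2.1.3 can settle on an N some five times too large and a β some ten times too small, while getting removal and sampling about right. Retain those two rates, and re-estimate N and β by kernel-based approximate Bayesian computation, which is generally better for this pair and worse for the others.

Begin with a time-scaled maximum-likelihood tree, A. Each proposal supplies ten simulated trees, B, randomly thinned to equal tip count. After ladderizing and rescaling to unit mean branch length, compare every internal node of A with every one of B through Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright). Here d² is the squared distance between their child branch lengths, and Δ vanishes for tips or mismatched children. The total is K, and k is the mean of K(A,B)/√[K(A,A)K(B,B)].

Given uniform priors, make 10,000 symmetric proposals, accepting proposal t with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t).

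Support comes mostly from idealized conditions, and reports conflict. Verify both methods on alignments simulated under your own sampling design.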